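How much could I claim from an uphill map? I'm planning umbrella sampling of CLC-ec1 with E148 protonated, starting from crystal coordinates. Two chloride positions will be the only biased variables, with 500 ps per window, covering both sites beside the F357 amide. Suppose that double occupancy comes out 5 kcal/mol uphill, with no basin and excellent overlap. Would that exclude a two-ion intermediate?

Best answer: Your evidence of convergence concerns the ions alone. A slow variable that influences their energy can be badly sampled while their histograms look perfect, and WHAM cannot repair the resulting weights.

CLC-ec1 has one in χ1 of F357. An empty pore or external-only binding favours about −70°, so some windows can drift from the crystal's −160°, which is the rotamer that stabilises two ions. Your supposed result could thus be a real basin washed out, and would exclude nothing.

The side chain controls this map through its backbone, despite never meeting an ion. Calculate one map restrained near −160° and another near −70°, unbiasing each separately. Follow with χ1 profiles for empty, singly filled and doubly filled sites, begun from both angles. State any claim about the intermediate per rotamer, alongside how favourable that rotamer is with two ions bound.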